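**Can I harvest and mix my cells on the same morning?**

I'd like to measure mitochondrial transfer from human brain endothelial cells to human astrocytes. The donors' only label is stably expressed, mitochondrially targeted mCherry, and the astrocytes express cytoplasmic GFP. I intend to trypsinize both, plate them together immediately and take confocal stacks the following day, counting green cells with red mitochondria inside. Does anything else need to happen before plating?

**Best answer:** No, the same morning is fine.

You may see protocols that put an extra day before co-culture. Those are for donors stained with MitoTracker Deep Red. When its washout is too brief, brain endothelial cells pass that dye passively to astrocytes, giving the appearance of transfer. Resting the washed donors in dye-free medium for about 24 hours nearly eliminates the effect.

Your donors make their own label, a protein that is imported into their mitochondria. You never add a dye, so there is nothing to wash out and no reason to test conditioned medium for dye leakage. The ordinary procedure applies:

1. Grow both cultures as usual until the morning of the experiment.
2. Rinse each with PBS, trypsinize, neutralize the trypsin and spin the cells down.
3. Resuspend them in your co-culture medium and count them.
4. Combine them at your chosen ratio, for which 1:1 is a reasonable start. Plate them straight onto glass-bottomed dishes, densely enough for the two cell types to touch.
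5. The next day, collect green and red stacks through the full depth of the cells, keeping the settings the same for every dish.
6. Use the GFP signal to outline each astrocyte. Inspect side views to separate red mitochondria within that outline from those in an endothelial process lying above or below it.
7. Divide the number of astrocytes containing red mitochondria by the number examined, and calculate that fraction separately for each independent co-culture.

If you also want to see how the mitochondria travel, record a time-lapse series where donors and recipients meet. For the count you describe, go ahead and plate the cells together as soon as they are harvested.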